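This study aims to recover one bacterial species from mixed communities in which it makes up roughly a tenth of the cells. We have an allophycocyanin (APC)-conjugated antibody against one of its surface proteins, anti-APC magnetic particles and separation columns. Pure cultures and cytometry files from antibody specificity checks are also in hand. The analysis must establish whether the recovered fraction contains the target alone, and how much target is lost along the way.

We will digest the sample with trypsin after antibody and bead binding, just before the column. Other species can adhere to the target, apparently through surface proteins, and remain through column washes however specific the antibody is. Brief digestion can release them while preserving fluorescence and magnetic capture.

1. Cells will be labelled with the antibody for 15 minutes at room temperature and washed at 13,000 × g for 5 minutes.
2. They will be resuspended in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum, then incubated with 10 µL particles for 15 minutes at 4 °C.
3. The sample will be split, and both halves washed in separation buffer with the same spin. All supernatant will be removed, since serum inhibits trypsin.
4. One half will receive about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C. The other will receive buffer.
5. Each half will be loaded onto a conditioned column in the magnet and washed three times with separation buffer, with the flow-through saved.
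6. Cells will be eluted in 500 µL buffer away from the magnet.

Eluates and flow-throughs will be analysed by cytometry. Gates will come from pure cultures, because polyclonal antibodies can dimly stain other species. Microscopy will confirm surface labelling.

We will adopt the digestion if non-fluorescent events in the eluate fall while target recovery holds, and shorten it if recovery drops. This check is necessary because support for the treatment is limited to one strain and one antibody, and does not extend to rare targets.

Any claim of purity will also require plating and sequencing, since the cytometer records a target cell and its attached neighbours as a single positive event.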